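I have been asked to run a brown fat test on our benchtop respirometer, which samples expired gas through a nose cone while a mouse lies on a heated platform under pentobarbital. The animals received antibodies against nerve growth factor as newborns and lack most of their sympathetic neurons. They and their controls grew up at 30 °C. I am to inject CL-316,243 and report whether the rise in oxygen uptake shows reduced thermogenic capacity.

That uptake also depends on oxygen delivery, which these mice probably cannot sustain under anesthesia. Healthy fat could look badly defective, so the nose cone has to go.

I'll borrow chambers and record them awake at 33 °C, allowing 90 minutes to acclimate. Saline comes first to gauge handling, then CL (1 mg/kg subcutaneously) once they settle. I'll subtract settled baseline from the mean over roughly 40–180 minutes.

The evidence is limited, so any shortfall gets checked by respirometry on freshly digested brown fat. If respiration, depot mass and thermogenic proteins are normal, I'll look outside the tissue.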